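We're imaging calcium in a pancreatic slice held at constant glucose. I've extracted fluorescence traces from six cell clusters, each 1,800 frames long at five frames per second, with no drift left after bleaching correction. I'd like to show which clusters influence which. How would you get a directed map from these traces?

Make two maps, because calcium responses can be nonlinear. With only a few such couplings, Granger causality or partial directed coherence (PDC) can connect unrelated clusters across your slice, and those connections can pass phase-shuffling tests.

First, obtain PDC from a multivariate autoregression and test it against at least 100 phase-randomised datasets. Next, run partial mutual information on mixed embedding (PMIME), allowing lags as long as your slowest plausible response. It picks past values that add information about each cluster's future, and any driver scoring above zero gets an arrow.

Lay the maps side by side. If PDC has many more arrows and agrees poorly, suspect nonlinearity and don't salvage even its sensible-looking parts. PMIME is preferable under nonlinearity, but it can fail if clusters communicate only within one oscillation band. PDC suits linear coupling of that kind, while neither is dependable if it is also nonlinear.

Not every lab finds this pattern. Check both measures on synthetic traces resembling yours, with known linear, quadratic and band-limited connections.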